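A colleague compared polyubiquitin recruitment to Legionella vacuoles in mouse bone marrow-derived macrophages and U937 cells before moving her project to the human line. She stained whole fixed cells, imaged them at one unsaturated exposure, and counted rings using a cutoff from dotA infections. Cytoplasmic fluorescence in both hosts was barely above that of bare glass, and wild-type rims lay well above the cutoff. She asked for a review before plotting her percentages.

The telling detail is that the cytoplasm was almost as dark as the glass in both hosts. Ring counts become unreliable when diffuse polyubiquitin staining swamps the wild-type control, which calls for staining vacuoles recovered from a postnuclear supernatant. Nothing swamped hers, so she should plot the counts as they stand.

Both hosts can usually be scored whole, with around 55–80% of wild-type vacuoles positive. Since other groups have had mixed experiences with U937, anyone adopting her protocol should confirm that wild type and dotA separate on their own slides.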